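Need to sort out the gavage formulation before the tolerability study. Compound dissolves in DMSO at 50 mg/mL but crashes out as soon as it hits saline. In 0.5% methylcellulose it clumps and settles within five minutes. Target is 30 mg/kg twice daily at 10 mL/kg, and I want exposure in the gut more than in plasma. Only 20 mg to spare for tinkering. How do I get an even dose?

I'd make a fine, properly wetted suspension in 0.5% methylcellulose with 0.2% Tween 80 and skip the DMSO. You need 3 mg/mL, and a suspension suits gut exposure because solubilizing vehicles tend to increase absorption. The clumping suggests poor wetting, and the fast settling suggests coarse particles or aggregates.

Work in 1 mL trials of 3 mg each. Grind the powder in a small agate mortar or glass homogenizer, add 20 µL of 10% Tween 80, and work it into a smooth paste. Then add methylcellulose a few drops at a time up to volume, and bath sonicate for 10 to 15 minutes, keeping it cool. Check that your methylcellulose is around 400 cP, since the 15 cP grade barely slows settling.

If it's still gritty, bead mill it with small zirconia beads in short, cooled bursts. If it's smooth but settles quickly, go to 1% methylcellulose. If it won't wet, try adding 60 µL of your DMSO stock slowly to 940 µL of the Tween and methylcellulose vehicle while vortexing, which often gives a fine precipitate. That leaves 6% DMSO, so match it in the controls and prepare each dose fresh, as crystals can grow. My last resort would be 6% DMSO, 40% PEG 400 and 5% Tween 80 in water, which may raise plasma levels and loosen stools, muddying your tolerability readout.

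Slow settling is fine as long as it redisperses. Keep it stirring during dosing and draw each dose just before giving it. To check uniformity, pull top, middle and bottom samples through your actual gavage needle, repeat after a mock dosing session, and dissolve them for HPLC or UV. Aim for within 10 to 15% of target.

Make it daily until you know it's stable. A 25 g mouse needs 1.5 mg a day, and I'd allow about 30% extra for dead volume and grinding losses.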